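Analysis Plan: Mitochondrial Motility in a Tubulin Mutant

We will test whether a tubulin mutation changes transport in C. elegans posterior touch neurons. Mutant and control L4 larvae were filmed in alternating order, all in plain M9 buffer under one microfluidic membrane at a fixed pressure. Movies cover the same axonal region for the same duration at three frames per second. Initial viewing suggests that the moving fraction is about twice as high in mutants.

Both strains were held mechanically in plain buffer. A twofold difference would raise concern if only one had received levamisole, which at 3 mM can roughly double the moving fraction while reducing anterograde speed. No animal here received a paralytic, and restraint was identical, so we will compare genotypes directly without drug calibration groups.

A scorer blinded to genotype will classify a mitochondrion as moving if it travels at least 0.6 μm over five frames. The scorer will confirm that stationary jitter falls below this cutoff and that dim mitochondria are equally detectable in both strains.

The primary outcome will be moving mitochondria divided by all mitochondria, with one value per animal. We will compare strains using Welch's t test and report the difference with its 95% confidence interval. Speed and flux will be secondary outcomes, each separated by direction, with Holm correction for multiple tests.

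If the increase holds, we will interpret it as an effect of genotype under these imaging conditions.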